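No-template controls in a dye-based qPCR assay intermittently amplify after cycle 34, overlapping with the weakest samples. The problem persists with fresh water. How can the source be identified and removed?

Primer dimer is the likeliest cause, followed by low-level contamination. Compare the melt curves of the positive blanks with a true positive, and run the products on a 3% gel away from the setup area. A shorter product, usually with a lower melting peak, indicates dimer, while a matching size and peak indicates contamination.

For dimer, reduce the primers to 100 to 200 nM, raise the annealing temperature by 2 to 3 °C and use a hot-start mix. Confirm that efficiency stays at 90 to 110%, and redesign the primers if the dimer persists.

For contamination, suspect old amplicon or standards in the primer stocks, master mix or pipettes. Replace one reagent at a time, with at least 12 blanks per condition because the signal is sporadic. Cap half before handling any template, since positives confined to the others implicate loading. Clean with fresh 10% bleach, rinse, and use filter tips and dedicated setup pipettes. A dUTP/UNG mix prevents future carryover but won't remove existing ordinary amplicon. With bacterial 16S targets, the reagents themselves often contain template, so use a certified low-DNA mix.

Meanwhile, repeat weak samples in triplicate and accept only those with the correct melt peak, at least three cycles ahead of any matching blank. If the overlap remains, use a probe assay for dimer, or a different target region for carryover.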